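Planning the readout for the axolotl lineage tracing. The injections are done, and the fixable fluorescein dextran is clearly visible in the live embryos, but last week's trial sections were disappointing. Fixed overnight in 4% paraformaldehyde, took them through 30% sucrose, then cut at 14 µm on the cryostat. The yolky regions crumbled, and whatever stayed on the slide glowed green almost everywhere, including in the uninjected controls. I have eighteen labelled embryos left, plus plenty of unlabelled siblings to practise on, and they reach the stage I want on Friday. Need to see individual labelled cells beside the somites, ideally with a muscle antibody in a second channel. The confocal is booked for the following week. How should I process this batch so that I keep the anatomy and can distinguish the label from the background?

I'd embed in gelatin and detect the dextran with an anti-fluorescein antibody and a far-red secondary. The glow in your controls is autofluorescence from yolk and fixation, which is much weaker in far red. The crumbling probably reflects poor infiltration and support, or cutting too cold.

1. Practise on siblings before Friday, and stain one or two labelled embryos before committing the rest.
2. Photograph the live label, then fix in fresh 4% paraformaldehyde for about two hours at room temperature, or overnight at 4°C for large embryos. Avoid glutaraldehyde, which adds fluorescence. Wash well in PBS, and keep the reserves cold and dark.
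3. Take them through 15% and 30% sucrose until they sink. Infiltrate with 7.5% gelatin in 15% sucrose at 37°C for several hours, set the blocks and freeze in isopentane on dry ice.
4. Cut transverse sections at 20 µm, starting near minus 25°C with a fresh blade. Go warmer if the yolk shatters and colder if the block smears. Collect on adhesive slides and dry for at least an hour.
5. Remove the gelatin in warm PBS, then block for an hour in 5% serum with 0.1% Triton. Incubate overnight at 4°C with rabbit anti-fluorescein, starting at 1:500, and mouse 12/101 or MF20 for muscle.
6. Use cross-adsorbed secondaries, Alexa 647 for the tracer and 568 for muscle, plus DAPI.
7. Stain uninjected siblings alongside and image them at identical settings, including a slide without primaries. Real label should fill a cell around a nucleus, whereas yolk appears as oval platelets. The green channel gives you a useful map of the background.

If the practice sections still crumble, embed in 4% low-melting agarose, cut at about 100 µm on a vibratome and stain the sections floating, with longer incubations. This avoids freezing and suits the confocal well. Order the anti-fluorescein now, as fixed embryos will keep for a week while you wait.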